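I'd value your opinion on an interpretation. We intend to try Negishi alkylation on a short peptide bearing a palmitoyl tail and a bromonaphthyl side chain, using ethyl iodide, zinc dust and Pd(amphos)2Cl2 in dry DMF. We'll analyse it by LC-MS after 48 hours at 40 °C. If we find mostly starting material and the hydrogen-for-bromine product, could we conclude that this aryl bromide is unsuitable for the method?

You would be judging a reactive group while it is attached to something that may hardly enter the solvent. A failure then has two readings: the group can't do the chemistry, or too little of it is dissolved to do so. Slow supply from a solid probably also favours whatever side reaction is on offer.

Your fatty tail and aromatic side chain could put the peptide in that position in DMF, leading you to discard a perfectly usable bromide. The pattern that you describe is the one given by hydrophobic bromotryptophan peptides that dissolve poorly in neat DMF. Whether it extends to your lipopeptide needs checking.

For the tryptophan compounds, the answer is to add DMSO, which the coupling tolerates. Blends of 3:1 to 3:2 DMF/DMSO work best, ahead of DMSO by itself. Before adding any zinc, see whether your peptide dissolves at working concentration in DMF and in the 3:2 blend, since a lipid may behave differently. If the blend dissolves it better, run the two side by side with identical reagents. More ethylated product and less bromine loss would clear the bromide of blame.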